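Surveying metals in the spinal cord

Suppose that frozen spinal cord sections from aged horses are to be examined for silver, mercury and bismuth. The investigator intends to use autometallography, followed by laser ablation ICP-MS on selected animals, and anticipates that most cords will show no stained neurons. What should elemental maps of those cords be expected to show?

They cannot be assumed blank. In paraffin sections of adult human locus ceruleus, roughly half or more of stain-negative cases map one of these metals, usually silver. Frozen horse cord may behave differently, so check about six unstained cords alongside a processing blank and a positive control. Signal that follows the anatomy and exceeds the blank, with the natural isotope ratio for silver, shows that staining misses metal. Six negative maps still allow occasional misses. To establish which horses carry the metals, apply both methods to every animal.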